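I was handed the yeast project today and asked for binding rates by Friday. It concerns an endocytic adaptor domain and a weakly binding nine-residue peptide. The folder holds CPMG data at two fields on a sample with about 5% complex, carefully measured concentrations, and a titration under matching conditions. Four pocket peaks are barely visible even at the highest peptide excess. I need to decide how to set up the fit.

Peaks can stay faint near saturation because the complex switches conformations, raising its R2. An equal-R2 fit would compensate by shrinking the bound fraction, inflating Kd perhaps tenfold while getting |Δω| right.

I'll therefore fix pB = [S − √(S² − 4PL)]/(2P), where S sums total protein P, total peptide L and the titration Kd. Then I'll float free and bound R2 separately in a Bloch-McConnell fit and take koff = (1 − pB)kex. That tenfold figure rests on little evidence, so I'll run both fits and see whether my four residues get large bound R2 values.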